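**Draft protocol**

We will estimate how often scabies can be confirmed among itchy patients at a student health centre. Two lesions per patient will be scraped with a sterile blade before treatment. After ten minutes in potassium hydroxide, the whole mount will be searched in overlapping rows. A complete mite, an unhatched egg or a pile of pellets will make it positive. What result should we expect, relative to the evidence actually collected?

**Comments**

Your definition admits the target in selected states, although it passes through others before anyone looks. When detection depends on a feature that processing removes, processed material is missed or misread. RNA mapping has this trouble: a method that captures only phosphate-bearing ends overlooks cuts that leave none, and in one bacterial mutant it registers them only after trimming, two nucleotides away.

Your required feature is an unbroken outline, which both the blade and the emerging larva destroy. Expect too few confirmations. The loss might reach a third of positives, but evidence for that size is limited, and pellets will rescue some slides, so do not apply a multiplier.

Scrapings often contain pieces with no intact mite or egg, and searching harder will not help until those pieces count. Please amend as follows.

1. Add "mite fragment", covering isolated legs, mouthparts and body pieces, even those showing just a bristle or a few spines.
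2. Add "eggshell fragment", covering V-shaped shells, boat-shaped halves, slivers and scraps.
3. Practise with reference photographs at 100×, and have slivers and scraps read twice.
4. Give positivity under both the original and expanded definitions.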